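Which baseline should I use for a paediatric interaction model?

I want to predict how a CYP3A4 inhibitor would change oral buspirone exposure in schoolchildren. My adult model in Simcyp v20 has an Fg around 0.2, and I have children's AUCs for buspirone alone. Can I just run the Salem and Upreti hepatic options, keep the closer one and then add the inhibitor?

Best answer: That would change the intestine too, where most of your absorbed buspirone is lost. Salem loads maturing gut CYP3A4, while Upreti loads no gut ontogeny. You could match AUC while assigning metabolism to the wrong organ.

Before adding inhibitor, enter the same maturing gut curve under both liver options. Repeat with a flat curve, then with Upreti's parameters copied into the gut. Export Fg to confirm the changes. No combination wins consistently across labs, so compare predicted/observed AUC by age yourself. If the winning liver option depends on the gut curve, report hepatic maturation as unresolved.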